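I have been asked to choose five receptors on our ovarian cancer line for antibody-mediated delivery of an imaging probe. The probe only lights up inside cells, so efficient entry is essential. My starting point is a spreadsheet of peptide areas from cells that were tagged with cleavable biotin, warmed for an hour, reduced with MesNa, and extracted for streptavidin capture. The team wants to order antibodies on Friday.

Streptavidin beads collect biotinylated proteins whether they entered the cell or merely escaped stripping. A plentiful, stationary receptor could therefore top my ranking and waste our order.

Before choosing, I need stripped cells that were never warmed. Flow cytometry of permeabilized cells, scaled to unstripped cells, will give their residual r. Warmed, stripped cells minus that background will give uptake f. The false share is r(1 − f) / [f + r(1 − f)], or about a quarter if r is 1% and f is 3%.

If that could reorder my candidates, I will repeat the experiment, covering stripped, quenched, intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice. Five washes before lysis should keep it from masking the internal pool. I will subtract a matching never-warmed sample from each peptide, then compare against the surface pool so that abundance cannot pass for efficiency.

Stripping differs among labs and the block is little tested, so I must confirm that it removes control staining while sparing internal signal. The order should wait.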